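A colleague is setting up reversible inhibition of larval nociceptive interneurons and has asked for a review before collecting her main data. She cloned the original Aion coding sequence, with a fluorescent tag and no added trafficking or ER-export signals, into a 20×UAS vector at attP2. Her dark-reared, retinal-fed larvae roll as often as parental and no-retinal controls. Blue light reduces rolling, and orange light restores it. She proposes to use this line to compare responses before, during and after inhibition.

Most people would take a strong vector for dependable silencing and proceed once the controls look right, and that is the correct choice here.

Strong expression becomes a particular concern when an opsin carries membrane-trafficking and ER-export signals. These deliver it to the surface more efficiently, so 20×UAS can disturb behaviour before activation, and 5×UAS is the better starting point. Her construct has neither signal, and her unilluminated larvae behave normally. Rebuilding it in a weaker vector would cost months and might reduce inhibition.

She should go ahead with the existing line. She can activate with 460 nm at 0.08 mW/cm² for 30 seconds and reset with 595 nm at 7 mW/cm², running her usual controls alongside. Since the channels close with a time constant of roughly 15 minutes, she should keep the test delay fixed and confirm duration and immediate reversal in separate larvae. Some rolling during inhibition is expected. Her planned comparison can then be read as the effect of inhibiting these neurons.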